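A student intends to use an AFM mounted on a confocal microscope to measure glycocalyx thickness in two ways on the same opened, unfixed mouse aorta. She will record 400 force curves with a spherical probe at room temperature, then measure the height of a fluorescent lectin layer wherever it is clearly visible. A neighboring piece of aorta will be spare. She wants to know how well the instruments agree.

Question 1. Why is it unsafe to compare the two overall means?

They need not describe the same sites. Her optical measurement selects places with a visible coat, whereas the probe also lands on any depleted patches. These fit with short lengths and deep moduli around five times those of covered patches. The short length most likely represents depth-dependent stiffening of the cell, interpreted by the model as a brush. Including it lowers the AFM mean and can create a disagreement or conceal one.

Question 2. How should she fit the curves and check for this?

She fits F = (16/9)E√R δ^(3/2) near maximum load to obtain the deep modulus E and contact position Z₀, where F is force, R is probe radius and δ is indentation. Separation is h = Z₀ − Z + d + δ, with deflection d and piezo position Z increasing toward the tissue. Fitting F = 50k_BT R N^(3/2) L exp(−2πh/L) over 0.2 < h/L < 0.9 gives length L and grafting density N, with k_BT the thermal energy.

She then plots log E against log L. If there are two populations, she digests the spare piece with hyaluronidase (5 U/ml, 2 h). The short, stiff population should gain curves while both centers stay similar. Otherwise, she needs the stain to establish whether those sites are depleted.

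Question 3. Which numbers belong in the comparison?

A single long, soft population can be pooled. With two verified populations, classification is the first thing to try. She can fit a two-component Gaussian mixture to log E and log L, retain the best of 1000 random starts of up to 500 iterations, and give each curve to its more probable component. She should then report the covered fraction by itself and compare confocal height with L from covered sites only.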